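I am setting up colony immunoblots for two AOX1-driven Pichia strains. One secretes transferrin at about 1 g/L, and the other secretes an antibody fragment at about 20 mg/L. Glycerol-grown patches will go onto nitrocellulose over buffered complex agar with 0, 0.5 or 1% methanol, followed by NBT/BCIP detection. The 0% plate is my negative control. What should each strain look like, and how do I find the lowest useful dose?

Expect the transferrin strain to be dark on every plate, including 0%. Its low uninduced output can probably accumulate enough to saturate the stain, so add an empty-vector strain as your negative control. The fragment strain should be near background without methanol and become visible around 0.05–0.2%, a range your series skips.

Patch all three strains on 0, 0.01, 0.025, 0.05, 0.1, 0.2, 0.3 and 1%. Store the 0% plates away from the others during incubation. My prediction has limited support, and excluding vapor lets you test it properly.

Remove the cells before probing, as their phosphatases produce color too. Use one development time for all transferrin membranes and set another for the fragment, bearing in mind that half a minute may suffice. Stained empty-vector patches suggest leftover phosphatase or nonspecific antibody binding.

Pick the lowest dose that stains the fragment clearly, probably 0.2–0.3%. Finer dose steps will not reveal the transferrin response if 0% is already saturated. For that, run Western blots on serially diluted supernatants from cultures matched for density.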